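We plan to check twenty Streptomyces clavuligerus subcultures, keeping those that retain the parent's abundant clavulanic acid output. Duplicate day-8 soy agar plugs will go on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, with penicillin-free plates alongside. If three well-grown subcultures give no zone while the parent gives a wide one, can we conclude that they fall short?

You are letting one conventional strength decide a negative, and an input that suffices for the most responsive cases can conceal the others. In brain slices, for example, a current sufficient to start network bursts can leave many directly connected neurons silent. Your assay has such a gap: weak inhibitor production can go unnoticed at 6 µg/mL and emerge at 60, probably because incomplete inhibition stops growth only when penicillin is plentiful. Someone hunting for any producer would need 0, 6 and 60, whatever the control showed.

That gap misleads only when weak activity counts, however, and you want abundant production, for which 6 µg/mL is adequate. You would reject a trace producer and a nonproducer alike.

So yes, they would fall short under these conditions. Run the plates as planned, record those three as lacking parental output, and keep the subcultures whose penicillin-dependent zones match the parent's.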